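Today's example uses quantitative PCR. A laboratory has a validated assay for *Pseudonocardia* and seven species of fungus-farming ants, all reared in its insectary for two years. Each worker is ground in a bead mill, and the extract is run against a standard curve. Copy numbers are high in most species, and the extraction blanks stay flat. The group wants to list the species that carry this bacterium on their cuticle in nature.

A list drawn straight from those copy numbers could include species whose wild cuticles have no *Pseudonocardia*. Ants can pick it up in an insectary, probably because their glands feed newcomers too. Those cells really are on the ant, so flat blanks cannot expose them. *Acromyrmex* keeps its native strains for years, but you cannot extend that to other genera. Grinding adds a second error, because some lineages house nearly identical *Pseudonocardia* in the gut, and a genus assay counts both.

So keep the instrument and change what you feed it. Preserve newly emerged workers and foragers at several wild nests per species. Dissect out the propleural plates and the guts, and assay them separately, alongside blanks and a known field carrier.

List a species when its field plates are consistently positive. If well-sampled field plates are negative, score it absent, and report any positive insectary plates as probable laboratory acquisition. Until then, all seven are unknown. How often ants acquire these bacteria is poorly established, but you can check by assaying the same colonies at collection and after rearing.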